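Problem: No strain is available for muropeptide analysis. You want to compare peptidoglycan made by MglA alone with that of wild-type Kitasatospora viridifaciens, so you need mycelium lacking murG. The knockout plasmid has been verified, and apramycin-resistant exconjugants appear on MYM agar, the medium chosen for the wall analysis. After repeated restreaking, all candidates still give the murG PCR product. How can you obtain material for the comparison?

Remedy: Make the strain on a different medium from the one used for analysis. MYM supports an established murG mutant but can fail to yield one, although MglA is present, so more restreaking there is unlikely to help. Select, restreak and screen on high-sucrose L-phase medium (LPMA, 20% sucrose) at 30°C until you have apramycin-resistant, backbone-sensitive colonies. Confirm by sensitive PCR that no intact murG remains. Then transfer them promptly to MYM, because prolonged osmotic stress can select wall-free variants. Check for hyphae, and harvest mutant and parent from MYM.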